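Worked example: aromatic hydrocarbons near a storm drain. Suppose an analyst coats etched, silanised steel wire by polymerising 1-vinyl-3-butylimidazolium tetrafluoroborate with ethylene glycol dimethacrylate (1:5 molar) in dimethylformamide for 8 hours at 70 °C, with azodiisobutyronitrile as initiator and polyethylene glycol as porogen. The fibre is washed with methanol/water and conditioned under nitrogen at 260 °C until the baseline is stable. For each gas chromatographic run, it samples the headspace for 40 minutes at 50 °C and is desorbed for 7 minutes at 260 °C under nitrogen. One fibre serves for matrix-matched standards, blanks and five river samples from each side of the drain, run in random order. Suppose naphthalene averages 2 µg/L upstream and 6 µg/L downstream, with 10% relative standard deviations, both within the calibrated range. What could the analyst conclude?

My first question is what repeated heating does to this coating besides releasing naphthalene. The ionic liquid is covalently built into a heavily cross-linked network, so it cannot simply evaporate, and tetrafluoroborate is a weak nucleophile with little tendency to strip alkyl groups from imidazolium. The methacrylate network could degrade slowly at 260 °C, but nitrogen limits oxidation, and the fibre has already reached a stable baseline at that temperature. Perhaps twenty to thirty runs add only two to four hours of heating.

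To manufacture this result, sensitivity would have to change about threefold and happen to track sampling location. Random order makes that alignment very unlikely, and such a drift would scatter each group far beyond the observed 10%.

Next I consider the leftovers. Dimethylformamide, polyethylene glycol and initiator fragments could bleed into the chromatogram, but washing and conditioning remove most of them, and none is a plausible source of naphthalene. The etched, silanised steel anchors the coating and offers little competing surface. Water could slowly hydrolyse tetrafluoroborate, but the fibre meets only vapour at 50 °C, equally for standards and samples. Any persistent background would appear in the blanks and affect both locations.

Could the fibre carry naphthalene between runs? Seven minutes at 260 °C is ample for something so volatile. Even a few percent carryover from a downstream sample would add only about 0.1–0.2 µg/L to the next one, slightly narrowing the gap.

I would conclude that naphthalene really was about three times higher downstream when sampled. Standard deviations of 0.2 and 0.6 µg/L with five samples per side give an increase of 4 µg/L, with a rough 95% interval of 3.2–4.8 µg/L. That is consistent with an input at or near the drain, and sampling the discharge itself would establish whether the drain is the source.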